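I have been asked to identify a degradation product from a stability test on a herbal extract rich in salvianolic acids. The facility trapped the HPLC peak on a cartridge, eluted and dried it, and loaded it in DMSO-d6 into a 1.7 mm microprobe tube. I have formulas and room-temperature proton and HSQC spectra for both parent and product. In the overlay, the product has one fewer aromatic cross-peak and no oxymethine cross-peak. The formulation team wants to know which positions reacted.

It is tempting to mark those two sites as substituted, but all I know is that I cannot see them. Aromatic and oxymethine signals in such acids can spread out until they merge with the noise, leaving the other peaks crisp. A microprobe does nothing to prevent that. The product has at least as many C–H groups as I counted, and possibly more.

I need a recount with D2O in the same sample. A few microlitres suits an ordinary tube, so I will start with less in this tiny volume. Any C–H peak that grows in goes on my list, however squat it looks. If the cross-peaks stay absent, I will request HSQC and HMBC at around 328 K, after checking the probe's temperature limit. Failing that, I can recover the material and try methanol-d4.

There is little documented experience with this, so I cannot assume both signals will return. My test is whether C–H and exchangeable hydrogens together match the product's formula, with every coupling partnered. Until then, I will name no reaction sites.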